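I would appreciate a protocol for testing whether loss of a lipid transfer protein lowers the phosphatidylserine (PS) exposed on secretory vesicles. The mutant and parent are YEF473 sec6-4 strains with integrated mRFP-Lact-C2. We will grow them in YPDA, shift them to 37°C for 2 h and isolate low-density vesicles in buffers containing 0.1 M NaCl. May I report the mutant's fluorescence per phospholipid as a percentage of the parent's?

How well this signal reflects PS depends on the growth medium. After growth in synthetic SD, vesicles with no PS still show approximately two-thirds of the parental value, so simple percentages can badly understate a loss. Your cultures are in YPDA, where that background is low and PS-free vesicle fractions show no probe peak. The ordinary comparison suits your experiment.

1. Grow independent cultures of the mutant and parent side by side, using the same batch of YPDA and harvesting at similar densities. Carry a cho1Δ culture along as the routine negative control, with any supplement given to all strains.
2. Shift the cultures to 37°C for 2 h and check viability, as you would for any new mutant in this procedure.
3. Lyse and fractionate all samples in the same way, keeping your buffers at 0.1 M NaCl. Collect the corresponding low-density fractions from each.
4. Read mRFP fluorescence with fixed instrument settings and a buffer blank. Measure phospholipid phosphate in the same material.
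5. Divide fluorescence by phospholipid for each preparation. A parent that is consistently well above the negative control tells you that the assay is working.
6. Calculate 100 × mutant/parent for each experiment, and give the mean and spread across independent experiments.

You can read the outcome in the usual way. If the mutant is reproducibly down by a third, for instance, it has a partial reduction in exposed PS, with plenty of PS-dependent signal remaining. If it matches the parent within the scatter, you have no evidence that the protein affects exposure on these vesicles.

A background correction would change little here. Keep your YPDA protocol and report the percentage of the parent's signal as you proposed.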